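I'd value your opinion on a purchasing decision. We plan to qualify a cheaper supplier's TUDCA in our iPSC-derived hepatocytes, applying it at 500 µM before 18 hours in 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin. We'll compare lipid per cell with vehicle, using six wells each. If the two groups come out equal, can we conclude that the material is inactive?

You would be judging a reagent by an outcome that it only partly controls. When something else holds that outcome high, good and bad material can give the same answer, so failing the test says little about quality.

In your wells, that something is the fatty acid load, which yields more than half the lipid signal before thapsigargin contributes anything. It may also help to push stress beyond what a chaperone can handle, although this hasn't been tested. You could end up rejecting a perfectly good product.

Even active TUDCA at 500 µM leaves lipid essentially unchanged at 200 µM palmitate, whereas it reduces it at 0–50 µM. Since the boundary may shift with your line and albumin ratio, first run a trusted lot at 0, 50, 100 and 200 µM palmitate. Leave the oleate in, and pair each level with fatty-acid-only wells to measure the increment due to thapsigargin. Then compare suppliers side by side at the lowest load with a clear increment and a clear rescue. Reject the new material only if it repeatedly fails where the trusted lot succeeds.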